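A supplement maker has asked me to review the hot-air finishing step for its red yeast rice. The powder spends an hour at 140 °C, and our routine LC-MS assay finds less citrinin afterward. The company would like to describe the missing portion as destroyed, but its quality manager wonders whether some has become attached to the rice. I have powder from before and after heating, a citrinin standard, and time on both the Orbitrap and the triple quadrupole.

Rice is mostly starch, so I need to look for starch-bound products directly. Methyl glucoside would spare me a digestion, but it can consume citrinin while leaving almost no identifiable conjugates. I could end up endorsing "destroyed" for no good reason. I'll use actual starch.

1. I'll combine 100 mg soluble starch, 100 µL water and 200 µL citrinin (1 mg/mL in acetonitrile) in triplicate, alongside starch-only and citrinin-only vials.
2. After overnight evaporation, I'll heat them uncapped for 60 minutes at 140 °C.
3. I'll digest with 2 mL water and 100 µL heat-stable α-amylase for 30 minutes at 95 °C, shaking occasionally.
4. Once they cool, I'll mix 200 µL supernatant with 800 µL acetonitrile, spin at 15,000 g for 10 minutes, and dilute with water to 40% acetonitrile for reversed-phase LC-MS with positive electrospray.

The mass list matters just as much. The intact ester is barely visible, so I need citrinin + sugar − H₂O − CO₂. That gives m/z 369.1544, 531.2072 and, less certainly, 693.2600 for one, two and three glucose units, plus a weaker dehydrated product at 351.1438. I expect several isomers.

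I'll accept peaks within 5 ppm that elute before citrinin, exceed twice the digested starch blank, and are missing from the citrinin-only vial. A fragment at 207.102 will support them.

Then I'll digest 1 g of each powder in 4 mL acetate buffer (50 mM, pH 4.9) with 200 µL amylase as above, followed by 1 mg amyloglucosidase overnight at 55 °C. I'll monitor 369 with transitions tuned on my model digest, and measure free citrinin and decarboxycitrinin too.

The evidence for this approach is thin and limited to spiked material, and the structures lack NMR confirmation. My report must also say that calibration against citrinin probably underestimates the conjugates and that their toxicity is untested.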